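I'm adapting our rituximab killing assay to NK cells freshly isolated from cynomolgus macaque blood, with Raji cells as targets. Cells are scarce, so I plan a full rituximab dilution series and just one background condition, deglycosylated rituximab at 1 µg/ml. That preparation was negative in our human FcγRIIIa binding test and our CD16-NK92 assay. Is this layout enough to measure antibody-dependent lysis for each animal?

Make room for antibody-free wells containing effectors and targets, and subtract those instead. Then titrate both antibodies identically for each animal, initially in tenfold steps from 0.0001 to 1,000 ng/ml.

Primary human NK cells can respond to deglycosylated antibody that looks inactive in your two screens, giving around two-fifths of parental lysis at your chosen dose. Subtracting such a value would lower the plateau and make low-dose results negative. Whether macaque cells behave similarly needs testing, so treat the control as a weakened antibody until its curve matches each animal's baseline.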